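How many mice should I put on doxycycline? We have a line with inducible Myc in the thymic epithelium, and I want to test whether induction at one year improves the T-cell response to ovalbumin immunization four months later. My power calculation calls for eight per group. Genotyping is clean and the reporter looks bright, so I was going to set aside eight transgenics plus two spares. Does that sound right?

Start with at least 24, preferably over 30. Expect thymic regrowth in only about a third, with equally bright reporter in the rest, so a genotype average dilutes the benefit roughly threefold. That rate is tentative, so pilot it.

Calibrate ultrasound volume against thymic cell counts in separate, unimmunized young, aged and induced mice. Call a thymus enlarged above, say, 1.5 times mean aged-control cellularity. Scan everyone just before giving ovalbumin and lock the assignments. Then analyze enlarged transgenics, unenlarged transgenics, doxycycline-treated littermates and young controls separately, reporting the pooled comparison alongside.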